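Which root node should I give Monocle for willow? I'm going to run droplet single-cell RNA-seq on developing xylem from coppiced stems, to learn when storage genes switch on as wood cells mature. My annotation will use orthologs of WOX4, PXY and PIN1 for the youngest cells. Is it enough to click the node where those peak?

Look at what else that node expresses. In poplar, those markers can give ray parenchyma an early-cell label, turning the ray trajectory around. Findings vary among labs and it isn't established for willow, so check yours.

Compare photosynthesis and meristem-initiation scores across clusters. If you can microdissect willow rays, vessels and fibers, match your clusters to their whole transcriptomes too. A node high only in photosynthesis is putative ray and shouldn't be the root. With unclear scores, subcluster and leave off the arrows. If meristem genes are high and photosynthesis is low, click it as your candidate origin.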